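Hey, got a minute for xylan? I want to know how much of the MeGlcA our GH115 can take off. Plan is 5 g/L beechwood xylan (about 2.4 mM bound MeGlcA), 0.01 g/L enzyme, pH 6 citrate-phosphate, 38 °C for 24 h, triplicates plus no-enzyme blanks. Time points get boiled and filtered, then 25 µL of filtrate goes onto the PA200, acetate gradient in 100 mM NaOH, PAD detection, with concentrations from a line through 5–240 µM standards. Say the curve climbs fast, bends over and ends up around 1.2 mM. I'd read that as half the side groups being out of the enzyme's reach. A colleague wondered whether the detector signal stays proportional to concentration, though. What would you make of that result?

I notice that the standards stop at 240 µM, while the apparent plateau is 1.2 mM, and there is no dilution between filtering and injection. HPAEC-PAD is a trace method, and its linear calibration relies on dilute samples, where the gold surface oxidises a constant fraction of the passing sugar. Your top standard delivers 6 nmol in 25 µL. The digest would deliver 30 nmol at 1.2 mM, or 60 nmol at complete release.

Those are heavy loads for PAD, whose response commonly starts to flatten somewhere in the range of a few nanomoles to around ten, depending on the sugar and cell. You would leave the calibrated range at just 10% release. After that, a compressed response would make the curve bend even while the enzyme kept working. A twofold shortfall at 60 nmol would make complete release look like half, and that is quite plausible. Triplicates would agree and the blanks would be clean, so neither would expose it.

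A real plateau is also possible, since closely spaced side groups or aggregated xylan can resist GH115. But I would also want to exclude the enzyme losing activity or becoming product-inhibited over 24 hours, because either would stop release with accessible groups remaining.

I think your colleague is right, and I would not conclude that half the groups are out of reach. The 1.2 mM is probably an underestimate, with true release somewhere between that and about 2.4 mM, and only remeasurement can place it. Dilute the retained filtrates 20-fold and 40-fold, which puts even complete release at 120 and 60 µM, and check that the corrected values agree. An undiluted 2.4 mM standard would show the compression directly. If the diluted time course still levels off well below 2.4 mM, add fresh enzyme, and add fresh xylan to a parallel tube. No further release with enzyme, but renewed release with xylan, would support a resistant fraction.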